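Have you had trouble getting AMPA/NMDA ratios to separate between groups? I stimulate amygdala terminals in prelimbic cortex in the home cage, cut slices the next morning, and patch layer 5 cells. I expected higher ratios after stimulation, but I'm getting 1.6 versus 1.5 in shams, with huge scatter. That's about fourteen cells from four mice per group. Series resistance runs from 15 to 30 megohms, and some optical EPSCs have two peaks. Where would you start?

I'd start with the double peaks, which suggest polysynaptic input. That contaminates the late current you measure as NMDA and could easily hide a difference.

1. Isolate direct input with 1 µM TTX and 100 µM 4-AP, raising the 4-AP if needed. Wash these onto a few double-peaked cells to see whether the second peak disappears. If responses won't survive, use dimmer, 1 to 2 ms pulses without them. Block inhibition with picrotoxin, since amygdala input recruits it strongly.

2. Tighten the clamp. Use a cesium internal with QX-314, and require series resistance below 20 megohms with under 20% drift. Plot your existing ratios against resistance today. Measure AMPA at -70 mV and NMDA at +40 mV, 50 ms after onset.

3. Reduce cell variability. Layer 5 projection classes receive different amygdala input, so target one with a retrograde label.

Four mice per group can't settle this. Use the cleaned-up variance to size the next cohort, probably six to eight or more each, and analyze by animal. If ratios still match, try slicing an hour after stimulation in case the effect fades, or measure quantal amplitudes in strontium in case both currents rose together. At that stage, also check induction by recording evoked fields before and after stimulation in awake mice against shams, since protocols borrowed from slices work in some awake preparations but do little in others.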